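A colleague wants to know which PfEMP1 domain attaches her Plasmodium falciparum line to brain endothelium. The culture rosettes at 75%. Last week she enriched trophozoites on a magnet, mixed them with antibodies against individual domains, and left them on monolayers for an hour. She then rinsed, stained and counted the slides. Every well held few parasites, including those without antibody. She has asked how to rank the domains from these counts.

Ranking must wait until she has binding to inhibit. Purified mature cells from rosetting lines clump together, and skipping the magnet leaves rosettes that probably cover the adhesin. The parasites need to reach the endothelium before PfEMP1 appears.

She should add unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in heparin-free endothelial medium, 500 µL per well of an eight-well slide. These stay overnight at 37°C in 5% CO₂, until pigmented. Rinsing can break their weak attachment, so she should remove the chambers and support the slide face down in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. She can then fix for an hour in 2% glutaraldehyde, stain with Giemsa and count at least ten preselected fields.

Experience differs between laboratories, so she should first compare ring and trophozoite starts, including binding and nonbinding nonrosetting controls, and immunostain bound cells for the rosetting variant. For mapping, she should also test which antibodies reverse established adhesion within an hour, because overnight inhibition may separate domains poorly.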